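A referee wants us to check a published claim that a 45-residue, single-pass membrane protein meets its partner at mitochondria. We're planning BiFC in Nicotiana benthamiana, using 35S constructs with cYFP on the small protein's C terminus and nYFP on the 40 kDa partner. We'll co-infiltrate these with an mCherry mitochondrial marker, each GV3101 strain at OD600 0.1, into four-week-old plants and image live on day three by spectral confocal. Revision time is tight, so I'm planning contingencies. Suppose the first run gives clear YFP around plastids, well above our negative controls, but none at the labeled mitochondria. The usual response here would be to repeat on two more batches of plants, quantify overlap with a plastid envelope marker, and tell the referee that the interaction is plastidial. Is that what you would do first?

Chlorophyll bleeding into the YFP channel would be my first worry, but spectral imaging and your negative controls should dispose of that. Failed co-infiltration doesn't explain the result either, since a cell with YFP and labeled mitochondria has received all three constructs. So I'd believe that YFP had assembled around plastids. The question is how the proteins got there.

The small protein is made with a cYFP fragment of typically 65 to 85 residues, longer than the protein itself. Untagged, a 45-residue chain finishes translation with its membrane segment barely out of the ribosome, and its targeting probably depends on that segment and a few flanking charges. Your fusion changes both when the segment emerges and what follows it. Mitochondrial and plastid outer membranes accept rather similar signals, so diversion to plastids is a real risk, especially under 35S.

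Any fusion that does reach mitochondria then has to insert. If its C terminus faces inward while the partner's nYFP faces the cytosol, a real complex would stay dark. Meanwhile, a misplaced pool on plastids could capture the partner and accumulate signal, because complementation is essentially irreversible. Your negative controls could look clean throughout.

The interaction might truly be plastidial, but two more batches would reproduce a tagging artifact just as faithfully, and an envelope marker would only confirm where the trapped complex ended up. Neither would tell the referee whether the published claim is wrong.

So no, I would first repeat the BiFC with cYFP on the small protein's N terminus. Since that end could matter too, I'd use the same plants to localize each protein without its partner, fused to intact YFP, with the small one tagged at either end. Clone these now. If location follows tag position or shifts only in BiFC, the plastid signal can't overturn the claim. I'm confident this is the better use of your next batch, though I can't predict which location will hold.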